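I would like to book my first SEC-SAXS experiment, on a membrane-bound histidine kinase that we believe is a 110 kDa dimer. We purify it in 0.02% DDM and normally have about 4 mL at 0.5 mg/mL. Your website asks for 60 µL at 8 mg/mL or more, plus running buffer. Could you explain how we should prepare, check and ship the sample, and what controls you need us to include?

Your 2 mg should give about 150 to 200 µL at 8 to 10 mg/mL, enough for two runs. Concentrate gently with a 100 kDa cutoff to limit DDM buildup, keeping the flow-through until you've checked recovery. If protein leaks through, try 50 kDa polyethersulfone (PES), which can pass dilute DDM where 50 kDa regenerated cellulose tends to accumulate it.

Trial an aliquot first: hold it at 4 °C for the shipping time, then check for one symmetric peak on Superdex 200 Increase and purity by SDS-PAGE. If it aggregates, ask us about loading less.

Ship overnight on cold packs, or on dry ice if it survives a test thaw. Include the sequence, SEC trace and about 250 mL of filtered, identical buffer with 0.02% DDM, confirming that volume when booking.

For controls, send buffer with about 0.5% DDM to locate empty micelles. Request inline MALS and refractive index detection, if available, since bound detergent complicates confirming the dimer.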